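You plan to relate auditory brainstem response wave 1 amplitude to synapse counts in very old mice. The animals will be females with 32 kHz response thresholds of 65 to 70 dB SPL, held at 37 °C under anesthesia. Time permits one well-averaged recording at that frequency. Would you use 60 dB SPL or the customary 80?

Model answer: Cooling under anesthesia can distort the waveform, but temperature is controlled here.

The remaining issue is whether a forceful probe would hide damage that a milder one reveals. In many aging mice, 60 dB does predict synapse counts better than 80, possibly because louder tones enlist distant cochlear regions. Any such benefit requires the milder probe to evoke a measurable response.

These animals have thresholds of at least 65 dB SPL. At 60, the traces would be essentially noise in well-innervated and poorly innervated ears alike. Only 80 exceeds every animal's threshold. I would record at 80 dB SPL as usual, and relate the amplitudes to counts from the 32 kHz region.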